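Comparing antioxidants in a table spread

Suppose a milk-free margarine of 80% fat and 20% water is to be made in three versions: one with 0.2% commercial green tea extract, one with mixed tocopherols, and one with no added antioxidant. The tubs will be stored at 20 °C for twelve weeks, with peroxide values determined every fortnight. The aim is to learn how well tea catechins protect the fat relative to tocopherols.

Measure the pH that the whole extract gives your process water, and compare the antioxidants at matched pH. Although catechins are very weak acids, a commercial green tea extract at this dose lowers the water phase of milk-free margarine from nearly pH 8 to a little above 4. Batches that seem to differ only in antioxidant then differ in acidity too. Acidity stabilizes catechins and generally makes iron and copper more soluble, though its share in the extract's antioxidant effect is unsettled.

The drop is known for one product, so obtain the value for your own lot. A dose of 0.2% in a spread with 20% water corresponds to about 10 g/L. Dissolve that amount in process water, and read it beside plain process water with a calibrated glass electrode.

Take the extract solution's pH as the target. Adjust the water for the tocopherol batch to it, and do the same for a fourth batch without antioxidant. Keep the unadjusted blank to show what acidity alone does, and judge both antioxidants against the adjusted blank.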